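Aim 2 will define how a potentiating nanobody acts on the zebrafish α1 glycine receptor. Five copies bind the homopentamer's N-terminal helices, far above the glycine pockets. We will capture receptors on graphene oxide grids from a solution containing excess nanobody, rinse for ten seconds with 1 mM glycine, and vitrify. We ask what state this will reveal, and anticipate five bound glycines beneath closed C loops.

Reviewer's comment: In this design, the component that promotes the bound conformation is in place well before the brief exposure to ligand. Promoting that conformation can mean narrowing the way in, so a concentration that saturates free protein may not fill the preformed complex in the time allowed.

Every subunit here is contacted, and every subunit carries a pocket's lid. I too would expect closed C loops, but occupancy could fall short at any or all of the five sites. Fivefold averaging would blur any differences, and a good fit to a glycine-bound reference could get a partly empty receptor reported as saturated.

The distance between epitope and pocket is no protection. In the related GABAA receptor, a potentiator added before agonist apparently tilts the subunit it contacts and closes that subunit's pocket empty. Support is narrow, so for glycine receptors this remains a possibility to check. Please make receptor preincubated with glycine the primary sample, retaining the present order as a timed comparison. Refine both without symmetry and without template ligands. Closed, well-resolved pockets that lose glycine density only when the nanobody leads would indicate exclusion.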